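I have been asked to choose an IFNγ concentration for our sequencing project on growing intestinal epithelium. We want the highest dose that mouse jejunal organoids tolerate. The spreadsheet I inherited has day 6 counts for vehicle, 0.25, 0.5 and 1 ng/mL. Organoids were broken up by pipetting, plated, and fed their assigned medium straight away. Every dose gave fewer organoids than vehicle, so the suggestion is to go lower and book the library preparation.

Before I pick a dose, I need to know what these counts measure. The cytokine reached freshly torn tissue, and at that stage even 0.25 ng/mL reduces establishment. After 90 minutes of recovery, that dose does not. We could be rejecting a concentration that growing organoids tolerate. Dividing by vehicle won't help, because the loss comes from injury and cytokine acting together, and the vehicle wells had only the injury.

I will repeat the titration this way.

1. I will pool the fragments, note the disruption time, and seed about 100 per 30 µL Matrigel dome.
2. Once the domes set, each well gets 500 µL of EGF, Noggin and R-spondin medium (ENR) without cytokine.
3. All wells then rest for the same period. This is the change that matters most. I need at least 90 minutes and will take 24 hours for margin.
4. I will count established organoids, start IFNγ or vehicle, and refresh two days later.
5. After four days of exposure, I will return to plain ENR. Five days can deplete Lgr5-positive stem cells, which would also change the population we sequence. Four is a working choice, with no guarantee of safety.
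6. On day 6, I will record number for establishment and survival, and area for growth.
7. On day 7, I will split all wells at one ratio, then count three days later. Treated count divided by vehicle count gives relative growth.

Alongside these, I will run immediate IFNγ and vehicle wells and calculate establishment as viable organoids divided by fragments seeded. Loss only with immediate dosing would point to injury-dependent toxicity. If rested wells also lose organoids, I will extend the rest or reduce the dose. I can't assume that recovery protects against the higher concentrations, so the library booking should wait for this plate.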